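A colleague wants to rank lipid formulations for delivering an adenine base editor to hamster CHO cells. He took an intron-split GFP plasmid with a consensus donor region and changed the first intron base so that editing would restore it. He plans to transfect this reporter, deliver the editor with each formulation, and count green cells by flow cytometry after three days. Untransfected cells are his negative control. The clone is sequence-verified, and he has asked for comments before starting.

The reporter needs redesigning, because it will probably fluoresce without any editor. He has assumed that one donor mutation abolishes expression, as it often does in a chromosomal gene. On an abundant plasmid with consensus flanks, either donor base can be changed and a large share of cells stays green. His ranking could mostly reflect reporter uptake, and untransfected cells would never reveal that.

He should start from two hits, arranged so that one adenine edit removes one of them. He can alter both donor bases, or pair his existing change with an altered flank. The edited product can keep the remaining hit and still be on.

These rules come from one intron in human and mouse cells, so CHO needs a pilot. He should transfect several candidates, their cloned edited forms and the parent with a marker and no editor, keeping a pair that is dark in the off state and strongly positive in the on state.

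For each formulation, he should then divide percent positive by the cloned on state's percentage under the same gate, and report intensity. He should also confirm that nickase alone stays dark and sequence the edited reporter for bystander changes.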